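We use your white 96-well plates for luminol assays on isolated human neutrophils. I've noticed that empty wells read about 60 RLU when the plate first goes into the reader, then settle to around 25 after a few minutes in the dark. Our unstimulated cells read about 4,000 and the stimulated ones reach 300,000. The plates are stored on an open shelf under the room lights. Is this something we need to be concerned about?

No, this won't affect your results. White plates absorb room light and give off a faint afterglow, called phosphorescence, which fades in the dark just as you describe. The extra 35 RLU is less than 1% of your unstimulated signal and about 0.01% of your stimulated signal, well below normal pipetting variation.

You can keep using the plates as you are. If you'd like a flatter starting baseline, store them in their box or a drawer, or leave the loaded plate in the reader for five to ten minutes before adding the stimulus, which also lets the cells warm up. That would only become important if you moved to signals of a few hundred RLU or less.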